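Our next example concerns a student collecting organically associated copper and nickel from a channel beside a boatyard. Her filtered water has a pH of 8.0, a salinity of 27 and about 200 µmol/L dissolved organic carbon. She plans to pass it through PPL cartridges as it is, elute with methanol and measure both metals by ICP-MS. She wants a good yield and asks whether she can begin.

Recall when such a plan would cost her metal. In fresh river water near pH 8, most organic ligands carry a charge and slip past the sorbent. There you acidify to pH 2, because holding about four times as much organic matter more than compensates for the complexes you break, and the copper yield roughly doubles.

Now look at her salinity, which is 27. For copper and nickel, the benefit of acid has gone by about the middle of an estuary, and she is well seaward of that. She can expect natural pH to recover as much of both metals, or more. Cobalt would be another conversation, since it generally still favours acid, but she is not measuring it.

So yes, she can begin as planned. She conditions her cartridges, loads the water slowly at its own pH, rinses out the salt, dries the sorbent and elutes. She subtracts her procedural blanks and reports the copper and nickel extractable by PPL at natural pH.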